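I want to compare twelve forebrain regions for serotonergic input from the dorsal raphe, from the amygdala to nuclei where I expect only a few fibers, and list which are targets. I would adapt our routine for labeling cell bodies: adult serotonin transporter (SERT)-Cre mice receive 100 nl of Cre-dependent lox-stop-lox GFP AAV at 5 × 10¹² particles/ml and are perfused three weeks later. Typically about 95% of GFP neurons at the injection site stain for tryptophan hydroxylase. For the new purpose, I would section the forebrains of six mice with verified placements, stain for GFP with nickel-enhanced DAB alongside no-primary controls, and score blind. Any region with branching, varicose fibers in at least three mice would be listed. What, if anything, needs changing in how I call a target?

Several risks are already covered. Requiring branching and varicosities guards against fibers of passage, verified placements address missed injections, and blind scoring limits expectation bias. Transient developmental SERT expression in thalamic and cortical neurons should not matter, because the reporter arrives in adulthood.

The harder issue is whether specificity adequate for cell bodies is adequate for a few axons. The injection delivers 5 × 10⁸ particles. Lox-stop-lox vectors can express without Cre, through read-through or loss of the stop cassette during production, and even one defective genome in ten thousand would mean 50,000 such particles. That rate is unmeasured here, but about 5% of GFP neurons already lack detectable tryptophan hydroxylase. If 2,000 neurons are labeled, about 100 may be nonserotonergic, and a single axonal arbor could supply a few branching, varicose fibers. Dopaminergic, GABAergic and glutamatergic neurons in and around the dorsal raphe do project to the forebrain. Nickel-enhanced DAB may also reveal weakly expressing cells that the routine count misses.

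Such a minority is unlikely to explain a dense plexus in the amygdala, but it could explain the entire signal in a sparse nucleus. Requiring three mice does not help, since the same neighboring populations would be labeled each time. No-primary controls would be clean because the misleading fibers contain real GFP. Cre-negative mice would reveal vector leak, but would not establish the transmitter identity of the fibers being scored, so the more direct remedy is to test those fibers.

The calling rule should therefore change. Keep the DAB survey, but reserve an adjacent series for GFP and SERT double immunofluorescence. List a sparsely labeled region only when confocal imaging shows SERT within the branching, varicose GFP axons themselves in at least three mice, and report sparse regions with GFP alone as unconfirmed.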